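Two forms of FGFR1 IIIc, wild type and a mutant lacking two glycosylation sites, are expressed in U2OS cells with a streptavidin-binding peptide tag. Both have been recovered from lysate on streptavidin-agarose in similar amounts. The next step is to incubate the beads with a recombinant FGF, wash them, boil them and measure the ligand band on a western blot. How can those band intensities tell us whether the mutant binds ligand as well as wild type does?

The detail that matters is that the whole bead pellet is boiled, so the band contains ligand from the resin as well as from the receptor.

Let R be captured receptor, b the ligand bound per receptor, and B the ligand held by resin. The measured signal is L = bR + B.

With equal capture, the raw ratio is (b_mutant × R + B) / (b_wild-type × R + B). An inactive mutant therefore scores 0.5 when B equals the specific wild-type signal, and approaches one as B grows.

Empty beads have R = 0 and so estimate B, giving b = (L − B) / R. When B dominates, however, this is a small difference between large, noisy numbers. The experiment must keep B small.

That requirement decides the ligand. FGF1 is attractive because it binds all FGFR isoforms and is less basic, yet it can adhere strongly to streptavidin-agarose. Begin with FGF2, as follows.

1. Obtain receptor by lysing about two million cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.1% Nonidet P-40 and protease inhibitors, then briefly sonicating and clarifying.
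2. Load equilibrated resin for an hour at 4°C, and rinse with lysis buffer followed by PBS.
3. Give loaded resin and an equal volume of empty resin 5 µg FGF2 each for an hour at 4°C. Heparin is unnecessary.
4. Wash both with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
5. Elute in Laemmli buffer, then blot FGF2 for L and B, and FGFR1 for R.
6. Verify that B is far below wild-type L, adjusting resin volume and wash number before calculating b. This check matters because the ligand preference rests on little evidence.

Finally, b reflects occupancy. In 500 µL, this dose is about 600 nM and may fill both receptors, so a claim of equal affinity requires titrating downward.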